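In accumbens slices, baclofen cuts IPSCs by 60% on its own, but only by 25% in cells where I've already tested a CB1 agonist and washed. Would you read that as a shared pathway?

Not yet. My first bet is that the CB1 agonist never left. WIN 55,212-2 and its relatives are lipophilic and linger in slices and tubing after the usual applications of 10 minutes or more, so baclofen is probably acting on already suppressed synapses. That could reflect convergence on presynaptic calcium channels, but you'd also see it if the cannabinoid silenced the most baclofen-sensitive inputs and left the others.

Check whether the IPSC returned to its original amplitude before baclofen, and calculate inhibition against the immediately preceding baseline. Independent effects should still give about 60% of whatever remains. Incomplete recovery with a raised paired-pulse ratio suggests lingering drug or cannabinoid-induced long-term depression. To separate those, chase with 2 to 5 µM AM251 for 15 to 20 minutes. Recovery indicates continuing receptor activation, while persistent depression favors plasticity, although reversal can be slow.

If you only need to classify the input before baclofen, try 1 µM WIN for just 2 minutes at 10 to 12 mL/min and 32°C. That can wash out in about 5 minutes, probably because little accumulates. Recovery is uncertain in accumbens, so pilot it, and keep baclofen-first controls, since restored amplitude doesn't prove the receptors are drug-free.

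The other likely explanation is recording time, since baclofen always comes later in the pretreated cells. Interleave vehicle controls with identical timing, and exclude cells whose series resistance changes by more than 20%. If baclofen also weakens in those controls, shorten the protocol or compare separate cells. If the IPSC recovered fully and the time controls hold up, cross-desensitization becomes worth pursuing.

For a direct occlusion test, apply 1 to 5 µM WIN to a plateau, then add 10 µM baclofen with WIN still present. In other cells, reverse the order. Baclofen washes out well, so you can also test it before and during WIN in one cell, with two baclofen applications alone as the control. Lowering calcium to match the cannabinoid's suppression tells you whether reduced release alone changes baclofen's effect. Occlusion beyond that would support a shared step, though it wouldn't identify it.

Use a fresh slice after every cell exposed to a cannabinoid, and rinse the lines with ethanol and then water. Keep D1 and D2 cells and electrode placement balanced between groups, because CB1 sensitivity differs among accumbens inhibitory inputs.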